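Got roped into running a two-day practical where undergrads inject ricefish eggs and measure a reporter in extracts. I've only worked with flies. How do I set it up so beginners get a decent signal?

Have them inject a NanoLuc reporter into the yolk on day one and read whole-egg extracts on day two. The yolk is an easy target, and extracts capture protein made outside the embryo too. For the strongest signal, use 2 to 4 nL of an ef1αA-driven Ds plasmid at 10 ng/µL with 100 ng/µL Ac transposase mRNA, plus phenol red to show delivery. Capped NanoLuc mRNA at 20 ng/µL is a simpler fallback, weaker but usually bright enough.

Borrow breeding medaka from an established lab, and check local animal approval rules. At 26 to 28 °C on 14 hours of light, they spawn around lights-on. Separate the sexes overnight, pair them shortly before class, and keep the eggs chilled to hold them at one cell. Unlike fly embryos, they are injected through the chorion, submerged, with no drying. Roll off the filaments on wet, fine sandpaper and seat them, facing any way, in agarose troughs about 1 mm wide. Give each student pair several short, stiff needles and 25 to 40 eggs, as yolk injection kills a few more.

After a night at 28 °C, crush five survivors, yolk included, in 100 µL of passive lysis buffer and spin. Mix 20 µL with an equal volume of Nano-Glo reagent in a white plate and read after three minutes. Include uninjected eggs, spaced away from bright wells, and dilute anything that saturates.

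Rehearse two weeks ahead to confirm the signal with your construct and fish. Freeze some positive eggs, so that every group has something to measure even if the fish don't spawn.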